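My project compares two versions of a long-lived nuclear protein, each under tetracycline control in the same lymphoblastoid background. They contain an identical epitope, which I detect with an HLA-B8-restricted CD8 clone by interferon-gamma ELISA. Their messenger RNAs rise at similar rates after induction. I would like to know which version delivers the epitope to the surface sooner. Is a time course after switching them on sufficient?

Yes, it is. The concern with induction arises for class II epitopes, which draw slowly on accumulated nuclear protein and can lag by days. Their replenishment is better measured after clearing presenting cells with pH 3.1 buffer for 20 minutes on ice. Your clone sees HLA-B8, a class I molecule, whose supply generally tracks new protein synthesis without waiting for a large store.

Induce both lines together and take samples at zero, every few hours through the first day, and again on the second. Fix them for 10 minutes in 1% paraformaldehyde, quench with 0.2 M glycine for 10 minutes, and wash, so that each reflects its collection time. Incubate 100,000 targets with 2,000 T cells for 18 hours and run your ELISA.

Include uninduced and antigen-negative cells, and use a peptide titration to check that the lines stimulate comparably and that your readings are unsaturated. After background subtraction, compare when the two curves cross the same response level across independent inductions. The one that consistently crosses first presents sooner.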